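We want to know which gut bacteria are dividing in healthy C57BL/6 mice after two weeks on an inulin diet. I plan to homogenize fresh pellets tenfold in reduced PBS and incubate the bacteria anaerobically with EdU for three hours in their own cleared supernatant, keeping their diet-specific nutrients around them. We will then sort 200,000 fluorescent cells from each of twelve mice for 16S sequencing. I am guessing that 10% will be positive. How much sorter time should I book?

Change the medium before you book. Tenfold-diluted mouse fecal supernatant gives essentially no labeling in three hours, probably because it cannot support replication. Your 10% is therefore unlikely, and extra sorting will not recover the missing signal.

Mix each supernatant 1:1 with autoclaved, reduced BHI broth containing hemin, which labels about as well as pure broth. Dilute washed cells 1:10 into it and incubate anaerobically with 20 µM EdU at 37°C for three hours. Then fix, click and counterstain.

This ratio rests on one laboratory's experience, so pilot both diets alongside pure-broth and clicked no-EdU controls. Measure positives as a fraction of DNA-stained cells and subtract the no-EdU fraction. Seconds of sorting per mouse will equal 200,000 divided by the product of that corrected fraction, events per second and recovery.

Sequence the starting material and sheath fluid too, but judge enrichment against the whole incubated community. Describe the outcome as replication potential in this mixture, since added broth prevents you from claiming that these taxa were dividing in the gut.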